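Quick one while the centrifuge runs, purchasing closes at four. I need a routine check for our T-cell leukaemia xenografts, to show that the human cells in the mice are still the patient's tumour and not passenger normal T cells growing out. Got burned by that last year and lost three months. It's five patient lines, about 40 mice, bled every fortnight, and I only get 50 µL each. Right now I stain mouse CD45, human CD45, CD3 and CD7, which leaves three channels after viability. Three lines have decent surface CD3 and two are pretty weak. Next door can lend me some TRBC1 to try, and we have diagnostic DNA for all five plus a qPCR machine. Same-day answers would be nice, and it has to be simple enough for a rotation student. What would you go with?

I'd add TRBC1, CD4 and CD8. Borrow the TRBC1 for your brightest free channel, and order CD4, CD8 and a fix/perm kit today.

1. Profile each line first using diagnostic or trusted early cells, with healthy blood as a control. Tumour should give a single TRBC1 peak (positive, negative or sometimes dim), whereas normal T cells are mixed.
2. For the three CD3-bright lines, stain the 50 µL in one tube, lyse, and aim for at least 200 human T cells. Have the student flag TRBC1 between 15% and 85%, a switch of side, or a changed CD4/CD8 pattern. Dim TRBC1 can be an artefact on either normal or tumour cells, so flag it as indeterminate without scoring a percentage, and add TRBC2 in place of CD7 if it keeps happening. Too few cells means repeat next bleed.
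3. For the two weak lines, negative surface TRBC1 may just mean too little receptor, so try intracellular staining. Also flag any emerging CD3-bright population with mixed TRBC1, which suggests passengers.
4. At each passage, and for flagged mice, compare TCR rearrangements with the diagnostic DNA by clonality PCR. Passengers can become clonal in mice, so TRBC1 alone can't prove identity.

If the weak lines remain unclear, use patient-specific TCR junction qPCR for those two, normalised to a human reference gene. It takes a few weeks to sequence and validate, then gives same-day answers. Freeze a pellet at every passage so you can trace any takeover.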